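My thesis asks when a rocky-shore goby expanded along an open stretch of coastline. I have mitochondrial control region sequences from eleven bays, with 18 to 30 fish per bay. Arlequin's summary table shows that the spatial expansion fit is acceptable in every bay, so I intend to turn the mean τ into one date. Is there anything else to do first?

Plot the mismatch distributions first, bay by bay with fitted curves, and then pooled. Count the peaks away from zero. When there are two, the model can pass while fitting only the dominant one, so bays with identical histories can give dates severalfold apart. Their mean may match no event.

If one peak appears consistently, use τ with its bootstrap interval. If two recur, or τ splits into two groups, simulate single and successive expansions with your sample sizes. See which reproduces your curves, then give each supported peak its own tentative date.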